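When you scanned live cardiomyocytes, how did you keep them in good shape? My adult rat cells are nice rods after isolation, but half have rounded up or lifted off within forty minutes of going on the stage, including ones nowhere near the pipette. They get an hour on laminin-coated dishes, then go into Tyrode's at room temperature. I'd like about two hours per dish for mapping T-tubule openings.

Two hours is realistic for adult rat cells. Since distant cells suffer too, my best bet is calcium overload on entering Tyrode's, followed by weak attachment.

1. Restore calcium gradually, through roughly 0.2, 0.5 and 1 mM at ten minutes each, and image at 1 mM or below. Waves or twitching before rounding point to calcium. For structural mapping, add 10 µM blebbistatin, shielded from blue light, or 10 mM BDM, though BDM can confound later electrophysiology.
2. If cells lift while still rod-shaped, improve attachment. Coat with fresh laminin at 20 to 40 µg/mL for two hours, plate without serum or BSA, allow up to two hours to attach, and rinse away loose cells gently.
3. Check the bath. Use 10 mM HEPES and 10 mM glucose, at pH 7.4 at room temperature and about 300 mOsm. Perfuse slowly or exchange between scans to offset evaporation, and keep the lamp low. Bare Ag/AgCl can release toxic silver, so use an agar bridge.

To separate these, count rods after forty minutes in three dishes: one on the stage, one in Tyrode's on the bench and one left in plating medium. Losses only on the stage implicate the electrode, light or evaporation, losses in both Tyrode's dishes implicate the solution, and losses everywhere suggest poor coating or overdigestion. Meanwhile, swap in a fresh dish every half hour.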